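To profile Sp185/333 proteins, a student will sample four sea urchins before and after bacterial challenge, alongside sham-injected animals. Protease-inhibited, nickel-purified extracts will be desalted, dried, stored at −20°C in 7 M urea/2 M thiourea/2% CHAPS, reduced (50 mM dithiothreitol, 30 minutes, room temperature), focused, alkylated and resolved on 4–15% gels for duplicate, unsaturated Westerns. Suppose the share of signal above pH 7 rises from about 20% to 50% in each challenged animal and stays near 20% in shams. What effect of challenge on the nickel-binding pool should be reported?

The extracts are stored in urea, which slowly forms cyanate that can carbamylate proteins and move their spots along the pH axis. Could that produce this change? Carbamylation is very slow at −20°C, and 30 minutes at room temperature adds little. It also removes positive charges, making proteins more acidic, whereas the signal here becomes more basic. Longer storage could in principle make the pre-challenge samples look more acidic, but the sham baselines would be affected equally, and the shams stay near 20% at both times.

Ordinary variation between gels is no better an explanation. It can nudge or smear spots, but it would have to carry about 30% of the total signal across pH 7, in the same direction in all four challenged animals, on duplicate blots, while sparing the shams. Measuring a share of each unsaturated blot also largely cancels differences in loading and exposure.

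The student should report that bacterial challenge shifts the nickel-binding Sp185/333 pool towards more basic forms. The share of signal with an isoelectric point above 7 rises from about 20% to 50%, an increase of 30 percentage points or about 2.5-fold, in all four animals. The unchanged shams indicate that this change in composition is a response to the bacteria rather than to injection or sampling.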